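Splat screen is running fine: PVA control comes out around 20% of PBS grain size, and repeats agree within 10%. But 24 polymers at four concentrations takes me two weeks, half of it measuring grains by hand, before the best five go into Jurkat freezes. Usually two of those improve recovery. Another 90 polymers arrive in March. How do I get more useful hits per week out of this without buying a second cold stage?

Screen at one concentration, automate the grain measurement, and spend the time saved on freezing more candidates. That cuts the March batch from 360 conditions to 90, plus follow-ups.

1. Choose the concentration from your existing data. Find the dose that best separates the polymers while retaining your previous Jurkat winners. Keep PBS and PVA controls in each session, and use duplicates, given your repeatability.

2. Automate the measuring before March. Try Cellpose or Fiji segmentation on about 20 images you've already measured, covering small and large grains, and check that the ranking holds. If the boundaries are too faint, count grains in a fixed area to get mean grain area, which is much quicker than measuring each one.

3. Shorten the anneal if stage time becomes limiting. Image a few known polymers at 10 minutes and at your usual endpoint, and switch if they separate equally well.

4. Take the best 20 or so into a small Jurkat screen. Freeze triplicates in 96-well plates at your usual DMSO level and read with resazurin 24 hours after thawing, since immediate viability flatters recovery. Include DMSO-only wells on each plate and an unfrozen plate for toxicity. Small volumes supercool unpredictably, so seed the ice or fall back on vials if replicates scatter.

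5. Confirm the winners in your standard vial freeze, and save the four-concentration splats for those.

Also put five or six chemically varied polymers with poor splat results into the first cell screen. Two hits from five is respectable, but freezing only the top five can't tell you whether the splat is enriching for them, and some polymers, notably polyampholytes, protect well with weak recrystallization inhibition. If the poor performers succeed about as often, make the cell freeze your primary screen. It's also possible that a polymer inhibits only with cells present, so if a poor performer protects, repeat its splat and the PBS control with and without Jurkats at your freezing density to see whether the screen is missing such activity.

I'd budget about two weeks for the first splat pass on all 90, against seven or eight at your current pace.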